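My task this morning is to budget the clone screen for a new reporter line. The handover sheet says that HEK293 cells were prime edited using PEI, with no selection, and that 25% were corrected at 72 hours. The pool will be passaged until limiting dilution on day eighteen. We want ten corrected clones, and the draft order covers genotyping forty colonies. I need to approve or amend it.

Fifteen days of unselected growth separate that early PEI reading from cloning. Forty colonies assumes the quarter holds, yet I expect it to erode even if the correction is benign. The corrected cells likely swallowed the largest dose of reagent and will trail their neighbors.

I need the fraction at plating, f, and then 10/f colonies to average ten hits. A lag of one doubling gives 0.25/(0.25 + 0.75 × 2), or one in seven, meaning seventy colonies. Two doublings means 130. These are only scenarios, as support for the effect is slim and its cause unconfirmed. I'll take readings three days apart, order from the plateau, and add a margin for chance.

Meanwhile, I'll pair sorted, recuperated positives with equal numbers of negatives and watch for twelve days. If they keep pace, the correction itself isn't slowing growth.

If the screen becomes unaffordable, I'll restart with a less harsh reagent. My fallback is selectable piggyBac, with CAG replacing CMV, which can falter after integration. Poor editing after a week's selection would send me to editor expression ahead of guide design. I'd also excise the transposon before cloning and confirm removal by quantitative PCR.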